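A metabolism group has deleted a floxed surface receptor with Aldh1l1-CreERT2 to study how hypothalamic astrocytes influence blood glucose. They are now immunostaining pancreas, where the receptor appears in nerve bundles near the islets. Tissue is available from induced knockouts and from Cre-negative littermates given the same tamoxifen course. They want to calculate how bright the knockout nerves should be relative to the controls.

Allow for deletion in Schwann cells, and measure it in the pancreas itself. Treating the driver as confined to astrocytes predicts a ratio of one. Yet Aldh1l1 is present in S100-positive Schwann cells of tongue, and the line can reduce a floxed protein in nerves there. That evidence concerns a single protein and does not establish what happens in pancreas.

To derive the ratio, set background-subtracted control intensity to 1. Schwann cells contribute a share f. Axons, vessels and other sources contribute 1 − f, which should survive glial deletion.

A fraction r of Schwann cells loses both alleles, so only f × r of the signal can disappear. Protein already made decays with half-life h, leaving 2^(−t/h) of that pool at time t after deletion. Subtracting the decayed portion gives this rough planning model:

Remaining signal = 1 − f × r × (1 − 2^(−t/h)).

For illustration, f = 0.8, r = 0.5 and two elapsed half-lives give 0.7. Clearly stained nerves can thus contain many knockout cells. A mainly axonal or very stable protein will hardly change.

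Apply the model as follows.

1. Co-stain pancreas for Aldh1l1 and S100. If possible, count the SOX10-positive nerve cells that activate a Cre reporter, because native Aldh1l1 does not guarantee transgene activity. This only approximates r.
2. Estimate f by locating the receptor relative to glial, axonal and vascular markers in controls, and compare its half-life with your collection interval.
3. Define nerves by an independent marker, so that receptor-negative bundles still count. Compare background-subtracted glial intensity between genotypes, with one average per mouse.
4. If the ratio is near one, verify hypothalamic induction and test nerve recombination before deciding that r is zero.
5. Use another driver or a local manipulation before crediting astrocytes with a glucose phenotype. Schwann cells, ganglionic glia and Aldh1l1-expressing liver are also candidates.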